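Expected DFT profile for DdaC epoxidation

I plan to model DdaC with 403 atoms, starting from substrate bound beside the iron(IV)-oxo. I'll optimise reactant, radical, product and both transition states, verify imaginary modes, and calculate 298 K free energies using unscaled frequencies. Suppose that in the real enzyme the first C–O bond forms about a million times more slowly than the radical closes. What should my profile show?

Transition-state theory links each rate to the free-energy barrier measured from the preceding minimum. At 298 K, each factor of ten corresponds to 1.36 kcal/mol, so a millionfold ratio means about 8.2 kcal/mol. Leaving frequencies unscaled typically changes such a difference by only tenths of a kcal/mol.

Your profile should therefore show a dominant first barrier for C–O formation, a shallow radical well, and a small ring-closure barrier leading down to the epoxide. The climb from reactant to the first transition state should exceed that from radical to the second by roughly 8 kcal/mol, give or take a few for DFT error. The first step is rate-determining within this sequence, and the radical should barely accumulate.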